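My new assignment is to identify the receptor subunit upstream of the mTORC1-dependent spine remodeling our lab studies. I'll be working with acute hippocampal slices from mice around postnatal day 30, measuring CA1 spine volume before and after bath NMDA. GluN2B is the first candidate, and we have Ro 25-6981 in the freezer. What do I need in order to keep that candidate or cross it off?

I can't cross it off with Ro 25-6981. In this preparation shrinkage requires GluN2B yet survives that drug, even with current halved. The signal needs agonist binding and the subunit's tail, so watching ion flow would tell me little.

I need conantokin-G, which competes at GluN2B's glutamate site. I'll keep 2 µM, or vehicle, in the bath from 40 minutes before recording onward, image a baseline, add 20 µM NMDA for 3 minutes and follow each spine for an hour. Most of the usual 15% or so loss should disappear. Conantokin-G goes on today's order.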